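On a quick reading, I'd have said that an isolate which grows without cysteine and fails the antibody bead test can't be Legionella pneumophila. Yet some environmental isolates do both, for reasons unknown, and PCR still identifies them. Trusting the standard criteria undercounts contaminated water.

My microarray reading has a similar twist. Scores for DNA gains and losses reward length as well as signal strength, so a strict threshold removes real variants that cover few probes. Each rule makes its mistakes in one class, which nobody then examines.

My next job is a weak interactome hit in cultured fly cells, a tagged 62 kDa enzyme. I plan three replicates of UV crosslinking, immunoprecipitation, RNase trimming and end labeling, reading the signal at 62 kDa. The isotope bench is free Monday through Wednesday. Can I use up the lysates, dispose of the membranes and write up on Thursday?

Reading only at 62 kDa is my cysteine test, and a rare binding form with a different mobility would be my short variant. I could write "no binding" and throw away the contrary evidence. Support for such forms is slim and comes from yeast, so in flies I can only suspect one.

I'll keep the membranes, image them whole and reserve Thursday for tag blots, including long exposures. Every labeled band gets compared with every tagged species and with untagged and no-UV lanes. Each match gets its own ratio of label to unsaturated tag signal. A blank at 62 kDa stays inconclusive, as its RNA might just label poorly.

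Identity is enough for the Legionella isolate, but I also need to know when my species arose, and seeing it without UV won't tell me. I'll save cells for Friday, and incubate fresh lysate with and without protease inhibitors. Any extra band, especially a faster one, must be cleared of cleavage before I write "subpopulation".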